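See nearly 90% viability in a thawed bead of cartilage, and you might call the damage trivial. Yet its whole surface may be dead, probably from abrupt transfer into protein-poor medium. The surface holds few cells, so it hardly affects the count, although it is where beads must fuse.

You could likewise dismiss DLC1, a regulator in cells lining blood vessels, because it leaves total activity of the signalling protein Rho undiminished. Image just the bottom membrane, and activation there is blocked. In both cases, one number blends a strongly affected part with others that behave differently.

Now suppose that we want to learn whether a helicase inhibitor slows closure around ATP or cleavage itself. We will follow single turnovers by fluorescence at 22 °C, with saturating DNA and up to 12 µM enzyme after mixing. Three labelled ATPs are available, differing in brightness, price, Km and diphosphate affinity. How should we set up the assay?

Our detector also blends populations, so a change in one can disappear in the total. Nucleotide in the closing enzyme corresponds to the bead's surface or the bottom membrane. But the remainder can do worse than dilute its signal: diphosphate that escapes becomes dimmer, and subtracts. Closure could look absent, and we might assign the inhibitor to cleavage by default. No microscope will separate these populations in a mixed solution, so we must keep the product bound.

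Measure each diphosphate's binding to the helicase-DNA complex, with and without inhibitor. Take kon from the concentration dependence and koff from an unlabelled ADP chase, then divide koff by kon. Choose a rapidly binding, hydrolysable analog with this Kd well below 12 µM. A value of 1 µM retains about 92%. Keep enzyme at least fivefold above nucleotide.

If closure limits cleavage, fluorescence and quench-flow will give the same rate. To order them, use ATPγS with the same label, checking that it stays essentially intact. A rise that persists, and that the inhibitor slows, points to action before cleavage.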